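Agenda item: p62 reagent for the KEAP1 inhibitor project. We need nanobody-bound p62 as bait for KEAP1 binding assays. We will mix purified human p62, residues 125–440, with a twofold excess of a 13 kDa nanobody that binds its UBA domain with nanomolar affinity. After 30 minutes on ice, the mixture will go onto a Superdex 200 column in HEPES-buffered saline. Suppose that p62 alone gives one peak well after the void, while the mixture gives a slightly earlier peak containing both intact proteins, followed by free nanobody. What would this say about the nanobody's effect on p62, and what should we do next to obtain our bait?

A sizing column records how large a particle behaves in solution, which depends on both its mass and its shape. This p62 fragment contains long disordered stretches, so it will run larger than its roughly 35 kDa suggests. We therefore cannot turn its elution position into a count of subunits, but we can compare the two runs.

First, ask whether the proteins could share a peak without binding. A 13 kDa nanobody should run much later than p62, and the excess does just that. Finding some in the earlier peak, together with a shift in p62, is good evidence of a complex. Nanomolar affinity and leftover nanobody also make it likely that most accessible sites are filled. Aggregation would push material towards the void, and cleavage would give fragments, neither of which is described.

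Next, consider whether the shift could hide a change in assembly. The construct lacks the PB1 domain that builds p62 filaments, although its UBA domain can dimerise. Splitting a dimer would probably move the peak later, even with a nanobody attached, so a small move earlier is most simply explained by added bulk. Shape prevents us from proving that, but we do not need the exact subunit count to prepare bait.

Finally, could the nanobody cover the site we need? KEAP1 recognises a short motif around residues 349–354, separated by a flexible stretch from the UBA domain, which begins near residue 390. There is little reason to expect obstruction, and the planned assays will measure that binding anyway.

The result would mean that the nanobody binds p62 and forms a soluble complex, with no sign of aggregation, degradation or disrupted assembly. I would be confident about the binding, although the column does not establish the subunit count. Pool the earlier peak's fractions containing both proteins, leaving out the free nanobody, and use that pool as your KEAP1 bait.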